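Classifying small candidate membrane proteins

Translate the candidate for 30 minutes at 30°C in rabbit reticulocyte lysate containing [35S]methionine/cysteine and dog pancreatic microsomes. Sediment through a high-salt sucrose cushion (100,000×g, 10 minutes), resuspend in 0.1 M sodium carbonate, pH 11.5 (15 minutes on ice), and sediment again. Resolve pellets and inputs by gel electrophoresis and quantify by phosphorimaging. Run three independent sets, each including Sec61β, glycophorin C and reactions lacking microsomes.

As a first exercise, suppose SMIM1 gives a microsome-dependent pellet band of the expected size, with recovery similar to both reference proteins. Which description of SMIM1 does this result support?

Let's start with what carbonate extraction relies on. It was developed on organelle membranes, including rough microsomes, where high pH opens vesicles into sheets and strips off peripheral proteins while hydrophobic membrane spans stay in the bilayer. We are using that same kind of membrane, and SMIM1, although only 78 residues long, has a hydrophobic stretch long enough to cross it.

Could we be pelleting a soluble protein trapped inside the microsomes? Some luminal material can survive one wash. To match the recovery of two integral references, though, SMIM1 would have to be efficiently translocated and then largely escape release. Fifteen minutes at pH 11.5 normally releases most luminal content, and SMIM1 has no cleavable signal peptide to send it wholly into the lumen. We could confirm release with a luminal marker, but trapping is an unlikely explanation for this much signal.

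We might also wonder whether a small hydrophobic protein simply aggregates or sediments with ribosomes. Either would give a pellet without microsomes, whereas our band depends on them. Ordinary peripheral binding would have to survive both high salt and carbonate about as well as a transmembrane anchor does, which is also unlikely.

Now we look at the references. Sec61β is tail-anchored, with its N-terminus in the cytosol, while glycophorin C puts its N-terminus in the lumen. Both pellet, so the assay cannot distinguish those arrangements. Because microsomes are present throughout translation, we also cannot tell whether insertion happens during or after synthesis.

We can therefore describe SMIM1 as an integral membrane protein that inserts into ER-derived membranes in vitro, with efficiency comparable to the references. Its orientation and insertion route would need separate experiments, such as glycosylation tagging and adding microsomes after translation has stopped.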